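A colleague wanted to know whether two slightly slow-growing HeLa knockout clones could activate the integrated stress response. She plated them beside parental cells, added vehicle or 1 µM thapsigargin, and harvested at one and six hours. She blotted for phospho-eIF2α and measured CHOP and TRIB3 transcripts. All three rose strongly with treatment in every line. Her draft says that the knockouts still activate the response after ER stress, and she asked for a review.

Blots and target transcripts are the usual readouts, and their weakness is that they can miss faint, long-standing activation in adapted cells. That matters when someone uses flat markers in resting knockouts to declare the pathway off, and it calls for an ATF4 translation reporter. Here, however, the claim concerns the hours after a full dose of thapsigargin. This is strong, acute stress, for which her assays are well suited. The review can follow the ordinary steps.

1. Confirm that the lines were at similar densities and received the same medium and solvent concentration, because crowding and nutrient depletion can shift the baseline.

2. Check that lysates were prepared cold with phosphatase inhibitors, so that phosphorylation survived handling.

3. Quantify unsaturated bands and divide phospho-eIF2α by total eIF2α. Compare each treated sample with its own line's time-matched vehicle sample. The one-hour harvest is particularly useful, since feedback can reduce phosphorylation later.

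4. Use the six-hour harvest for transcripts, which need time to accumulate. Subtract the Ct of a stable reference gene from each target's Ct, and then subtract the corresponding vehicle difference to obtain ΔΔCt. With amplification efficiencies near 100%, fold induction is 2^(−ΔΔCt).

5. Verify that induction appears in both clones in experiments performed on separate days. Plot those experiments individually beside the parental values, averaging technical wells within each one.

6. Match the wording to the comparison. Clear induction shows that the response is retained. Saying that it is exactly as strong as in parental cells would require an estimate of the difference and its uncertainty, but her draft makes no such claim.

If these routine checks hold, her sentence should stand as written. She needs no additional assay to conclude that the knockouts activate the response after ER stress.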